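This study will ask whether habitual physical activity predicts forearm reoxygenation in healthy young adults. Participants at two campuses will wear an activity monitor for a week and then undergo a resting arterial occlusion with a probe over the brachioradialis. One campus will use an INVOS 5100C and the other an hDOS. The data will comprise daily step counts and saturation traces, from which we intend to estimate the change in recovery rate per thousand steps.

The conventional analysis would pool all rates once baselines looked similar, which could mistake an instrument difference for an activity effect. Baselines on these devices lie within a few points, yet saturation falls and recovers roughly half as fast on hDOS, or slower. Which is more accurate remains unresolved.

Both campuses will occlude for 3 minutes at 50 mmHg above systolic pressure, verifying loss of the finger pulse. Each will use reference values matched to its instrument, probe geometry and muscle.

Beforehand, a few volunteers will be measured on both devices, on the same muscle, 30 minutes apart. A reference value for first-minute slope, minimum or recovery will be shared only if it agrees within the between-volunteer scatter. We will also plot the device difference against the device mean throughout the test, since a small average difference can conceal disagreement that no constant offset removes. INVOS readings at 15% or 95% will be flagged as clipped.

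The primary analysis will estimate the association with step count separately for each device.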